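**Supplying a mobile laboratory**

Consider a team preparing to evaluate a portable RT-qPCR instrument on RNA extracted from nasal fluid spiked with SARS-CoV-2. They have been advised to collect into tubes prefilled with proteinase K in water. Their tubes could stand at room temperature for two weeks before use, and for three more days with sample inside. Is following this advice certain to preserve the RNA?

It is not certain with two-week-old tubes. Dilute proteinase K does remain active that long in water, and viral RNA in spiked nasal fluid does keep for three days in proteinase K water, judged after QIAamp extraction. Whether aged solution preserves RNA equally well is unsettled.

Prefill with 1 mL at 0.4 mg/mL, since later addition means opening unheated samples. Heat closed tubes under containment for half an hour each at 37°C and 75°C, maintaining infectious handling afterward. Compare zero-day and three-day aliquots of one positive in aged solution. Expect similar Cq values and keep the three-day schedule, shortening it only if Cq climbs.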